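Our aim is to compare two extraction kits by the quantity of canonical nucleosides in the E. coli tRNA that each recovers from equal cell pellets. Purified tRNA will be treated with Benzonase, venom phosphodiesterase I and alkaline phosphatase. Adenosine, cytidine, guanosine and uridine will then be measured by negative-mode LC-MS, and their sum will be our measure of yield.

Each analyte will be quantified from its free-nucleoside peak against its own standard curve. Extra ions and lower-bound reporting would be needed for mnm5s2U or its geranyl and seleno relatives, because this digestion leaves them partly as dinucleotide and partly as a +154 Da product. Our four analytes are canonical and give no such forms of their own, so ordinary calibration is appropriate. We will correct for dilution, add the four amounts for each pellet, and compare the kits on mean yield across replicate extractions, taking the calibrated values as they stand.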